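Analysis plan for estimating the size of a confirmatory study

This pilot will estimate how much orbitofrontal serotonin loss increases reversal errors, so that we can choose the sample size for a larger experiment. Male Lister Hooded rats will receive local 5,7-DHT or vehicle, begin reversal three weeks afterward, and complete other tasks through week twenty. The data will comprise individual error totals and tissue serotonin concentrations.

No rat will be excluded from the effect estimate solely for normal week twenty serotonin. Although this lesion produces strong depletion at three weeks, concentrations beyond three months can resemble those of shams even in impaired animals. Excluding them could distort both the effect and the variance used to size the next study. Regrowth is the probable, unconfirmed explanation, and weaker initial lesions may also be involved.

The procedure will instead be verified in six additional lesioned rats and six additional shams, randomly selected for collection as reversal begins. They will share the tested animals' surgery batch, infusion methods, anesthesia, analgesia, feeding and training.

Orbitofrontal depletion will equal 100 × (1 − lesion mean / concurrent sham mean). We will report confidence intervals for early depletion, final depletion and their difference. Recovery will be inferred only from a clear decline in depletion.

If early depletion is weak, we will correct the procedure before estimating any sample size. If it is strong, we will base the power calculation on the tested rats regardless of their terminal concentrations.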